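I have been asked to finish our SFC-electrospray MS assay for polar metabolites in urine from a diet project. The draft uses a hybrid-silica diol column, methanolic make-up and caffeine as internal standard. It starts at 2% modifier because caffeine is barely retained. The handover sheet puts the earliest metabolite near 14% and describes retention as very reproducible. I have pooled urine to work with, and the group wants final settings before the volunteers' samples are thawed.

My main concern is where the standard elutes. At that low start it reaches the source in nearly pure CO2, where the spray can pulse even with make-up running. Good retention would not reveal this. For independent errors, RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²), so if the standard scattered by 15%, a metabolite good to 5% would come out near 16%. I should let the first metabolite set the start.

First, I'll scout up to 50% modifier, with the column at 40 °C and 20 mM ammonium formate in methanol. I need to see all our targets, since some organic acids and amino acids may go undetected under these conditions.

Second, I'll subtract the gradient delay from the earliest metabolite's retention time and read off the programmed composition. The sheet may not have allowed for that.

Third, I'll start a few points lower. If 14% holds, that means 10%, which shortens the gradient too.

Fourth, I'll inject spiked pooled urine six times at 10% and six times at 2%, and calculate RSDs for the standard's raw area, each metabolite's area and the ratios. Scatter limited to early peaks would point to pulsing, especially if their UV areas hold steady. This check matters because the case for a higher start is only preliminary, and our interface may behave differently.

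Fifth, I'll confirm that the early metabolites are still resolved and that the standard clears the solvent front. If the metabolites need low modifier to separate, the higher start is unsuitable. If only the standard is in trouble, or the ratios are noisier than the raw metabolite areas, I'll pick a standard that elutes among the targets.

Ordinary caffeine has to go in any case, because it occurs in urine. I'll use isotope-labelled caffeine for these injections.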